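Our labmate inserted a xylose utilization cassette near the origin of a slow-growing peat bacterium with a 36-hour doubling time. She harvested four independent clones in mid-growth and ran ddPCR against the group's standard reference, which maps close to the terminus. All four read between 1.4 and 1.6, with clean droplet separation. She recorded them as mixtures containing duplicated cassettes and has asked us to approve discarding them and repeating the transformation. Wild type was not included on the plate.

Keep the clones, because these readings are plausible for a single cassette. Chromosomes in mid-replication have extra copies of origin-proximal loci. The excess depends on replication time relative to doubling time, so a 36-hour grower that also replicates slowly can show a large bias. A calculation using another organism's fork speed would not rule this out.

She should repeat the duplex with a single-copy reference within about 10 kb of the cassette, outside the homology arms and absent from the vector. Copy number is λ_cassette/λ_neighbor, where λ = −ln(negative droplets/total droplets).

The plate also needs replicate wild-type cultures harvested in mid-growth. Their native insertion site/neighbor ratio sets the single-copy range, provisionally 1.0–1.2. Measuring neighbor/standard reference in wild type and the clones then shows how much position contributes in this species.

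If cassette/neighbor falls within baseline and neighbor/standard is similarly raised in all strains, one copy is supported, and spanning PCR or sequencing should confirm it. A reproducible excess over the neighbor baseline would warrant testing for backbone and extra insertions.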